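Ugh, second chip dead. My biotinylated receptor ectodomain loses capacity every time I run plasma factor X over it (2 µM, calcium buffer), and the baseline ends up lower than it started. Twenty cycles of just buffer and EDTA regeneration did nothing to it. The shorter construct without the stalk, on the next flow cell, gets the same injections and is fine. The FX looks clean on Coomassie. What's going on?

Most likely a trace protease in your FX, probably Xa or thrombin, is cutting the stalk and releasing the receptor from the chip. That explains the lost mass, the lost capacity and the survival of the stalkless construct, while your buffer cycles clear the regeneration step. At 2 µM FX, just 0.1% contamination is 2 nM enzyme, which Coomassie won't show.

Before using another chip, incubate the long construct in calcium buffer alone, with 2 µM FX, and with FX treated as below. Sample after one hour and overnight, then blot with streptavidin-HRP. A shifted or disappearing band that the inhibitors rescue confirms it.

For the next run, I'd do the following:

- Treat the FX stock with 20 to 50 µM each of EGR-chloromethylketone (GGACK) and PPACK for an hour at room temperature. These irreversibly inhibit Xa and thrombin while sparing the zymogen. Dilute them just before use, since they decay at neutral pH. For Xa alone, you can use 125 µM GGACK for 30 minutes on ice.
- Dialyze, desalt or gel filter into HEPES saline to remove free inhibitor, and confirm inactivation with a chromogenic Xa substrate. Freeze single-use aliquots, adding calcium just before the run. Gel filtration alone won't reliably separate Xa from FX.
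- Clean the fluidics, then test five to ten injections at 2 µM on one fresh flow cell. Baseline and response should both hold steady.

If cleavage persists, try 1 mM AEBSF in the tube test to cover other serine proteases. Protection by 1,10-phenanthroline instead would point to a metalloprotease. Your fallbacks are another FX lot, a pass over benzamidine Sepharose for trypsin-like contaminants, or recombinant FX with its catalytic serine mutated, which also helps if fresh Xa keeps forming. If the short construct binds like the long one did in its earliest cycles, you could simply use that.

The damaged surfaces won't recover, and I wouldn't trust KDs fitted from them. Also check the long construct for a leftover Xa or thrombin tag-removal site between the receptor and its biotin, since you could just delete it.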